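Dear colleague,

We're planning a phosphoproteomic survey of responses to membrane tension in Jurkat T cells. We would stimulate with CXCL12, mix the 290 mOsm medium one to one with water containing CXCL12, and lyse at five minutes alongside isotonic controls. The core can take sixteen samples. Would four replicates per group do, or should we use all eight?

Dear colleague,

That calculation presumes your groups differ in a quantity you won't have measured. Where cells can cushion a perturbation, the real contrast may be far smaller than the nominal one, and replication can't enlarge it. You could end up with a precise list of responses to dilute medium, mislabelled as responses to tension.

My concern comes from stimulated HL-60 cells, where tether force and polarity can survive a drop to 140 mOsm unchanged, while 70 mOsm brings higher force and lost polarity. Nobody has established why, and labs don't all agree, so test your Jurkats before booking.

Pilot one, two and three volumes of water with constant CXCL12, taking paired tether measurements before and at five minutes. Pick the least severe dose that repeatedly raises force, and base your replicate number on the variability at that dose.

Best wishes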